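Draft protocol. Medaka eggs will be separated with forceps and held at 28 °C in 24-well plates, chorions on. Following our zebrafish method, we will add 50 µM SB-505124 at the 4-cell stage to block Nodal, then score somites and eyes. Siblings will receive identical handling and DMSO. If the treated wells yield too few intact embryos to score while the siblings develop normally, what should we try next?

Comments. Forceps damage would be most people's first suspect, but healthy siblings handled identically would rule it out.

Look instead at the starting stage, which was chosen for a different animal. Species need not tolerate a treatment at the same point in development, so a dose series that keeps an inherited start time can miss the usable window altogether. Here you could dilute repeatedly, always at four cells, and wrongly decide that the drug is useless in medaka.

Medaka given SB-505124 before the blastula stage disintegrate, although zebrafish tolerate such early treatment. The cause is unknown, as is whether dilution helps. Move to a condition that works:

1. Raise the eggs without inhibitor at 28 °C to stages 10–11, roughly 6–8 hours after fertilization.
2. Confirm by morphology that they are blastulae, and set younger embryos aside.
3. Before gastrulation, add SB-505124 to 7.5 µM (0.75 µL of 10 mM stock per mL) and leave it in.
4. From late segmentation, compare with the DMSO siblings for missing somites, severe nervous system defects and frequent cyclopia. Count disintegrated embryos separately.
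5. If embryos survive with weak defects, adjust the concentration while keeping the blastula start.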